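Catalase is added to honey to find how much of its antibacterial activity comes from peroxide. The enzyme destroys peroxide, and you subtract what remains. But it can also weaken another ingredient, methylglyoxal, possibly by binding it, so peroxide gets too much credit.

Cell biologists similarly measure recycling by blocking breakdown and counting the fluorescent spots that accumulate. Long treatments can shift counts even in cells that cannot recycle this way, perhaps by disturbing other processes. Both subtractions capture everything the reagent does.

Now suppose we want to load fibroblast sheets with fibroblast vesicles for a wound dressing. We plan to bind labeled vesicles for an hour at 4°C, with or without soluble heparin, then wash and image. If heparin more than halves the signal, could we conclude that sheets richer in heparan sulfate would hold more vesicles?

Again, one subtraction is supposed to identify one molecule, and any wider action will be counted with it. Heparin is our catalase. More sulfated than heparan sulfate, it binds more partners and may clump vesicles. We could end up choosing the sheets that load worst.

Native heparan sulfate can actually obstruct vesicles that heparin blocks. With fibroblasts, removing it from either cells or vesicles can raise binding about 2- to 2.5-fold. No analogy would tell you that, and laboratories report mixed results, so test your own sheets.

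Digest them for an hour at 37°C with heparinases I and III, starting at 1.2 and 0.6 milliunits/mL, and confirm removal by staining. Set the gain on a digested pilot, leaving room for five times the mock-treated signal. Favor heparan sulfate-rich sheets only if digestion lowers binding.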